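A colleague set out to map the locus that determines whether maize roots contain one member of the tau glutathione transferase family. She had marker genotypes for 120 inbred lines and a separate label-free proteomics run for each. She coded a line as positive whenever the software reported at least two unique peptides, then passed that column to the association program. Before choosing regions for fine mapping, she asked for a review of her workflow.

In a large family of similar proteins, a line without the gene can still yield several of that member's unique peptides. Her coding may therefore put true negatives among the positives, weakening or erasing the association. Reserving "negative" for lines with no peptides could leave almost none. The trait should be rescored before any region is chosen.

She should retain only peptides exclusive to the target and place them on the mature sequence. The residues they cover in any line make up the scorable region. Each line's coverage is then 100 × residues covered by its exclusive peptides / scorable residues. The software's own figure usually counts shared peptides and cannot substitute.

Next she should select non-overlapping exclusive peptides along that region and compare each across lines. Carriers should give substantial counts throughout, while background gives occasional, much weaker hits. A line known to lack the gene would show how much background her runs have, if any.

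The deciding step is to plot coverage against mean peptide count and set cutoffs in the gap between groups. Strong, nearly complete lines are present. Faint, fragmentary lines are absent, whatever their peptide tally. Intermediate or discordant lines should enter the mapping as missing, including strong but partial ones, which may carry divergent alleles, truncations or fusions. Without clear positives, enough exclusive peptides and a gap, she should map abundance instead.

She should repeat all this for an abundant relative expected in every root. If it falls with the target, she may be mapping loading or run quality.

Finally, representative calls need genomic, full-length transcript or specific antibody support, because this scoring is only lightly validated and cannot separate gene loss from very low expression. Any follow-up that mixes lines in tandem mass tag batches must use intensities against same-batch known negatives, since coverage there can be nearly complete without the protein.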